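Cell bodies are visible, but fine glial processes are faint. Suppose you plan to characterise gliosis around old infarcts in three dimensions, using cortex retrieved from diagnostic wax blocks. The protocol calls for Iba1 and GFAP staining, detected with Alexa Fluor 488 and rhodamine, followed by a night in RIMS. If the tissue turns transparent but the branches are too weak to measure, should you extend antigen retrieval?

Check the medium before treating the tissue more harshly. Both labels are xanthene dyes, and both are dimmed by the iohexol in RIMS. Further retrieval leaves that cause in place.

Check: Image stained trimmings in buffer, then after equilibration in RIMS, with matching settings. Superficial branches that are already weak in buffer suggest a staining problem. A drop after transfer points to the medium.

Remedy: Take parallel trimmings from buffer into OPTIClear, which contains less iohexol. Combine iohexol at 32%, 2,2′-thiodiethanol at 25% and N-methylglucamine at 20% w/v in water, and set the pH to 7–8 with HCl. Allow six hours or longer at 37 °C and image in that solution. Expect some dimming to persist. Compare branch signal over background at the surface and your target depth, on equilibration and the following morning.

If both stay too faint: Repeat with Alexa Fluor 647, a non-xanthene that may or may not be affected. Should that fail, try a medium without iodine.

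Decision: Change to OPTIClear if branches stand out more. If RIMS is adequate and just as good, keep it and image promptly.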